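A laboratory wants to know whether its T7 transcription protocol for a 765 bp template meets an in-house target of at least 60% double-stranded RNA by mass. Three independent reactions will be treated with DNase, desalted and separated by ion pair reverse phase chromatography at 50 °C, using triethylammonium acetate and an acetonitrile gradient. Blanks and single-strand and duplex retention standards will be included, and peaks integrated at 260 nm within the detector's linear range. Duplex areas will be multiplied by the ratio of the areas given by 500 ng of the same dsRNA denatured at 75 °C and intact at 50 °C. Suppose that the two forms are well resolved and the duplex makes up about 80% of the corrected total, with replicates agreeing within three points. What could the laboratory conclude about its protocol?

My first question is whether the corrected areas represent mass. Stacked bases in a duplex absorb less at 260 nm than the same bases in separated strands, so raw areas understate the duplex. Multiplying by the denatured-to-intact ratio for an equal mass corrects in the right direction, and I would expect a factor of roughly 1.2 to 1.4. It could be slightly off, because melting might be incomplete at 75 °C and single strands retain some stacking at 50 °C. But to bring 80% down to 60%, the duplex-to-single-strand ratio would have to fall from 4 to 1.5, an error of about 2.7-fold. Even dropping the correction altogether would leave roughly 75%.

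Next I wonder whether something else is counted as duplex. Leftover template is the obvious candidate, but it has been digested, and a productive T7 reaction makes far more RNA than the DNA supplied. Folded single strands are also unlikely to contribute much, given the good resolution and retention standards. A 765 bp RNA duplex should stay intact at 50 °C, and any melting would lower the result.

I also consider whether the workup flatters the sample. Desalting removes nucleotides and very short abortive transcripts, which would not normally count as product. Selective loss of longer single strands would have to remove over 60% of them to change the verdict, and I see no reason for ordinary desalting to do that while sparing the duplex.

I would conclude that the protocol meets its target, giving about 80% double-stranded RNA by mass in the DNase-treated, desalted product. The 20-point margin comfortably exceeds both the three-point spread between reactions and any plausible calibration error.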